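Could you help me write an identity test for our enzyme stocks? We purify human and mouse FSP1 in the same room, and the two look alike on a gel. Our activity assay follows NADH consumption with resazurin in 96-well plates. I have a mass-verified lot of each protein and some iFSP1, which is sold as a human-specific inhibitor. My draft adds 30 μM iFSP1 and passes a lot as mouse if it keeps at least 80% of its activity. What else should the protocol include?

Change the dose first, because that rule would fail good mouse lots. iFSP1 is human-specific in cells, but in this assay it also inhibits purified mouse FSP1, with an IC50 near 13 μM against 0.33 μM for human. At 30 μM, expect only about 30% of mouse activity to survive.

1. Titrate both verified lots from 0.01 to 100 μM, solubility permitting, at the exact NADH and resazurin concentrations your protocol will use.
2. Subtract blanks, divide by the solvent control, and fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.
3. Set the test dose at √(human IC50 × mouse IC50). This should be near 2 μM, leaving roughly 14% of human and 86% of mouse activity if h is 1.
4. Set pass ranges from independent runs with both references on the plate, and confirm that the ranges do not overlap.
5. Send ambiguous lots for full titration or intact mass.

The quoted IC50 values rest on limited evidence, so let your own curves decide the final dose.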